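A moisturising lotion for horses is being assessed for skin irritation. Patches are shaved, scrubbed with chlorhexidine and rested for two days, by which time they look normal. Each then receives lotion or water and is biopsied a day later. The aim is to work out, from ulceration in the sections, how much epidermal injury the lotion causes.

Most people would subtract water scores from lotion scores and call zero harmless. But shaving and scrubbing can leave invisible ulcers and inflammation despite days of rest. Water patches therefore show preparation injury, while lotion patches show preparation injury plus lotion injury, minus their overlap. Subtraction misses that overlap, because lost epidermis cannot be lost twice. Zero therefore cannot establish safety when controls are ulcerated. Compare water patches blind with untouched skin first. If they are damaged, repeat with gentle clipping and shave just before biopsy, piloting this untested remedy beforehand.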